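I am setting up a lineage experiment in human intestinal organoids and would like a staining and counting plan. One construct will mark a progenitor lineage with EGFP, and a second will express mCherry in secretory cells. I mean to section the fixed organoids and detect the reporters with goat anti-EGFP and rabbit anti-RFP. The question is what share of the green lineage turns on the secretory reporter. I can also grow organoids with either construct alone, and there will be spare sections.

The usual approach is to merge the channels and count every green cell with red signal, but that assumes the red stain reports only the red protein. In fixed mouse cortical cultures, one combination of goat anti-EGFP and rabbit anti-RFP makes cells with EGFP alone appear double-positive, while dsRed cells remain red-only. I would not assume that this carries over to your antibodies, sections and mCherry, but if it did, you would assign a secretory fate to cells that never adopted one.

1. Grow EGFP-only and mCherry-only organoids, and fix and section them alongside the experimental ones. Aim for EGFP levels like those in the experiment.

2. Give both controls the full stain, with both primaries and both secondaries. The EGFP-only sections must receive the anti-RFP even though they contain no mCherry.

3. Image them at the settings you will use for counting, and inspect the red channel within the EGFP-only cells. This is the observation that matters most. Clean mCherry-only sections cannot substitute for it, because they contain no green cells to be mislabeled.

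4. If those green cells are red, set aside any overlap counts and switch antibody combinations. Run both controls again with the whole new set, since exchanging just the anti-RFP may not suffice. Once the false signal is gone, stain fresh experimental sections.

5. If no other antibodies are available, native mCherry fluorescence is worth trying in spare sections with the red immunostain omitted. Put the same controls through that procedure, and make sure that weakly expressing mCherry cells are still visible.

When the EGFP-only sections show no red and the mCherry-only sections are detected cleanly, fix your thresholds and count. Report the secretory share for each organoid as the number of double-positive cells divided by the number of green cells.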